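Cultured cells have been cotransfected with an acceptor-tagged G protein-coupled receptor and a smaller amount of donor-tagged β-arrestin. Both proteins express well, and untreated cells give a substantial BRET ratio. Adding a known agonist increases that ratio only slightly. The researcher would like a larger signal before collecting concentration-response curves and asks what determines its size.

Most people would first add more receptor plasmid, reasoning that more acceptor means more transfer. Counting the donors shows why this can backfire.

Divide recruitable arrestin into a share S already bound to spontaneously active receptor and a free share 1 − S. Let W be the BRET produced by complete recruitment. If agonist captures a fraction q of the free share, and inverse agonist releases a fraction r of the bound share, then approximately

baseline = WS,

agonist change = Wq(1 − S),

inverse agonist change = −WrS.

With a constitutively active receptor, extra copies increase S. The baseline climbs while the agonist change shrinks, possibly to nothing. Too little receptor makes q small instead. The two opposing ligand responses tell you where you stand, which leads to this procedure.

1. Vary S widely while fixing the arrestin pool. Per well of a six-well plate, try 100 ng arrestin DNA with 1,000, 300, 100, 30, 10, 3 and 1 ng receptor DNA, equalized with empty vector. These amounts are only a first screen, but a narrow series may never leave saturation.

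2. Treat each batch with vehicle, saturating agonist or inverse agonist. P2Y1, for example, calls for 10 µM 2MeSADP or 1–10 µM MRS2500 for 15 minutes.

3. Express readings as acceptor light over donor light. Subtract the donor-only ratio from vehicle for the baseline, and vehicle from each ligand for the changes.

4. Where a high baseline and the negative change dominate, expression suits inverse agonist work. For agonist curves, move down to the greatest repeatable positive change.

5. Verify stable donor luminescence and a baseline that drops with receptor dose. Specific association levels off as the acceptor-to-donor expression ratio grows, while free acceptor stays weak and linear. With nucleotide receptors, check the baseline in 0.2 U/mL apyrase, which can miss locally released agonist and is no substitute for dilution.

If the response is flat and the baseline is not elevated, S is small and another explanation is needed. This account rests on tagged P2Y1 in HEK293T cells, so other receptors, tags and cells need their own titration.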